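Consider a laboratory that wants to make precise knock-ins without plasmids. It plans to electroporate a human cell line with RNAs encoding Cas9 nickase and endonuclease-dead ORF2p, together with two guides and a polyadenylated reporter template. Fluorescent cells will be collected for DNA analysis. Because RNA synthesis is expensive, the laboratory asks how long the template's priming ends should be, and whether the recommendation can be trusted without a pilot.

Use 30 nt for both primer binding sites, but run the pilot. The length effect is established at AAVS1 in HEK293T cells stably expressing nickase. There, a 13 and 17 nt pair gives indels in about half of first-strand junction reads despite sorting, 30 nt gives roughly 80% clean reads at comparable efficiency, and 50 nt reduces efficiency. One rule needs no trial: neither fluorescence nor one good junction proves both ends correct. The figures cannot be assumed for other loci, other cells or all-RNA delivery. Sequence each junction in independent pilot pools, and scale up only if both are sufficiently indel-free.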